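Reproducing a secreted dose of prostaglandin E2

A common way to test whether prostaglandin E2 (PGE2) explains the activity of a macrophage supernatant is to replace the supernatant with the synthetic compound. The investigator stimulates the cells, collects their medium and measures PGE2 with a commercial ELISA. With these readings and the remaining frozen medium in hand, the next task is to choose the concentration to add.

Copying the ELISA value risks overdosing the cells. Such kits can read notably high, probably because they also detect other cyclooxygenase products, and are best treated as relative prostaglandin readouts. For an absolute concentration, use liquid chromatography with tandem mass spectrometry. Add a known amount of deuterated PGE2-d4 before extraction, separate PGE2 from PGD2, convert the PGE2/PGE2-d4 area ratio to mass with a standard curve, and divide by sample volume. Because the discrepancy varies among laboratories, measure paired aliquots both ways before trusting a kit to set doses.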